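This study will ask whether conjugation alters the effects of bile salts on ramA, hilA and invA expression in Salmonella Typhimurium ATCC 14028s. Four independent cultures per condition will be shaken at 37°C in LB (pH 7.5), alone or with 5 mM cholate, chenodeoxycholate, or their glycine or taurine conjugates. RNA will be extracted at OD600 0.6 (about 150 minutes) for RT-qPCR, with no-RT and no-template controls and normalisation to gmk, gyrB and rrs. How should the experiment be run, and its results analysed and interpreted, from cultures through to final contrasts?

Bile salts are detergents, but Salmonella resists them through its outer membrane and AcrAB-TolC efflux. At 5 mM, roughly 0.2–0.3%, they are well below the levels that stop its growth, and harvesting at equal density matches growth phase despite small delays. General toxicity is therefore unlikely to drive the comparison.

Grow all seven conditions in four blocks, each from an independent starter, with matched aeration, and record the time to OD600 0.6. Stabilise RNA immediately, treat with DNase and reverse-transcribe equal amounts. Confirm primer efficiencies, negative controls and reference stability, diluting cDNA further for rrs.

Average technical replicates and normalise to the geometric mean of the three references. For each gene, model log2 expression by condition and block, with cultures as replicates. Compare each salt with LB, then each conjugate directly with its parent, reporting fold changes, 95% confidence intervals and Holm-adjusted P values.

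A conjugate differing from its parent shows that conjugation alters the response. Weaker ramA induction or weaker hilA and invA repression would indicate attenuation, and a backbone-by-conjugation interaction tests whether this differs between cholate and chenodeoxycholate.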